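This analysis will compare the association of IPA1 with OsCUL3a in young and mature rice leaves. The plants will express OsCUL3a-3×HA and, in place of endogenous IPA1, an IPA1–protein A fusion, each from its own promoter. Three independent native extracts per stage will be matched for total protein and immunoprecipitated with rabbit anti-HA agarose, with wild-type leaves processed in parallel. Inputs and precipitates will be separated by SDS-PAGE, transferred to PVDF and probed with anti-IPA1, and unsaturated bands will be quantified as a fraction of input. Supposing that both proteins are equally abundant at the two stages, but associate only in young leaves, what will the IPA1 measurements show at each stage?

Let's start with what the band reports, which is any IPA1 that stays on the beads. We hope it gets there through OsCUL3a, but our IPA1 carries protein A, which binds the Fc region of rabbit IgG tightly. The beads are coated with rabbit IgG, and native extraction preserves that binding.

Now let's imagine no association at all, as in mature leaves. The fusion still binds the antibody directly, and with antibody in excess, this capture will probably match or swamp any recovery through OsCUL3a. Would our wild-type control warn us? Its IPA1 lacks protein A, so it should look clean, excluding only ordinary stickiness and giving us false reassurance. Protein A can also bind antibodies on the blot, but that affects input and precipitate alike and largely cancels.

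So we should expect substantial IPA1 in both precipitates, at similar fractions of input, with at most a modest excess in young leaves. That would wrongly suggest association at both stages. To see the real difference, we should use untagged IPA1, or capture with an Fc-free reagent such as an anti-HA nanobody verified not to bind protein A. We should also include plants expressing IPA1–protein A without OsCUL3a-3×HA.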